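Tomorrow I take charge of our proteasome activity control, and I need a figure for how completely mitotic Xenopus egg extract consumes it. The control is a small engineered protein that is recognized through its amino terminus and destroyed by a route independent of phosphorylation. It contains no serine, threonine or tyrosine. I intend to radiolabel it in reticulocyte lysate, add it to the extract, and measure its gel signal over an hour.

Lysate translation and mitotic egg extract bring mouse Myf5 to mind. That protein leaves the lysate phosphorylated and is degraded less completely than after phosphatase treatment, so measuring its extent of loss calls for comparing preparations. My control lacks the residues that those kinases modify, and its destruction doesn't depend on phosphorylation. Neither phosphates added during translation nor kinases carried into the extract can shelter it. I'll use the translation as it comes, divide the signal at each time by the starting signal, and report the fraction lost at one hour.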